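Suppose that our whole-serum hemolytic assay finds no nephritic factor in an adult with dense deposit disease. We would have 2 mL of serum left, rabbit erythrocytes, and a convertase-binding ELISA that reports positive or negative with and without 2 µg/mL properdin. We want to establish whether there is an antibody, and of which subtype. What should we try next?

Your two assays expose the sample to different amounts of the same regulator. Something silenced by the full amount can remain detectable with less, especially if the readout only asks whether binding clears a line.

Whole serum supplies plenty of properdin, and so misses properdin-inhibited antibodies. Your ELISA supplies less, and most such antibodies stay positive in it. Turning to it alone could find the antibody but wrongly suggest independence.

Two positive ELISA calls won't establish that subtype. Instead, repeat the functional assay, with serum mixed equally with normal serum, with and without Salp20 at 6.25 µg/mL of undiluted serum to block properdin. Score once control lysis reaches background, around 30 and 40 minutes unblocked and 50 and 60 minutes blocked. Stabilization only under blockade indicates the inhibited type. Back that up by titrating properdin in the ELISA from zero through 0.5–4 µg/mL and beyond.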